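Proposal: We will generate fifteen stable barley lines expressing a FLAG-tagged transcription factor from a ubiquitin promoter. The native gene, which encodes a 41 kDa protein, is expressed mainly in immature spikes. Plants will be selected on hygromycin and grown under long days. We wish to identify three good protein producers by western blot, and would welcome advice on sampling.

Review: Whatever you harvest, you will be inferring how much is made from how much is present. That also depends on how long the product lasts, and lifetimes need not be the same everywhere. In developing mouse cortex, pairs of sister astrocytes stay common after division has almost ended, probably because they linger together, so counting them exaggerates cell birth.

Your risk runs the other way. If the factor is short-lived in the sampled organ, productive lines will look empty and be thrown out. In wheat, constitutively transcribed PLATZ1 can be undetectable in leaves, apparently through proteasomal degradation, yet accumulate in apices and young stems, where its native gene is most active. For your factor this is only a suspicion.

Please pilot immature spikes against leaves, with matching nontransgenic tissues and transfected protoplasts as a positive control. Grow spare transgene-positive siblings for dissection. Then screen all fifteen lines at one stage in the tissue that works, accepting leaves only if they give reliable bands. Where you find transcript without protein, treat that line's leaf protoplasts with the proteasome inhibitor MG132 (50 µM) or DMSO, and blot at zero, two and four hours before rejecting it.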